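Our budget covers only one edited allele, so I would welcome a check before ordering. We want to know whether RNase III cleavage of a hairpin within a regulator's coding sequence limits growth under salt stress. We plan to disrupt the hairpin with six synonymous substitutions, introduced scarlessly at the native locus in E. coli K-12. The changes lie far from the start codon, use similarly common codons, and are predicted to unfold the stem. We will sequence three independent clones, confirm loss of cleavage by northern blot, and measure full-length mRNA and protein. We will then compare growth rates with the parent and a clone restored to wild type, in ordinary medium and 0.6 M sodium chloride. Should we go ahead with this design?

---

The edited strain will carry six new codons as well as an uncleavable message, so could the codons themselves change growth? The protein sequence stays the same. Similarly common codons make a large change in elongation unlikely, and substitutions far from the start should leave ribosome loading alone. Unfolding the stem might alter translation somewhat, but elongating ribosomes routinely unwind hairpins. Measuring both full-length mRNA and protein will show whether expression changes in step with the message, so I see no strong reason to spend the allele differently.

Might the hairpin survive the edits? Folding predictions are imperfect, and RNase III tolerates some mismatches. Still, it needs a substantial stretch of duplex, and six substitutions chosen to break pairing should remove that. More importantly, the northern blot tests cleavage directly, so a failed disruption would not be mistaken for evidence that cleavage is irrelevant.

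Could strain construction produce the phenotype? Scarless editing at the native locus leaves no marker, extra copy or foreign promoter. An incidental mutation elsewhere is possible, but the same one is unlikely to arise in three independent clones. The restored clone provides a further test, since a background mutation would persist after restoration, whereas an effect of the hairpin edits would disappear.

Would a general growth difference be misread as a salt effect? Adding 0.6 M sodium chloride raises osmolarity by roughly 1.1 osmoles per litre, enough to slow K-12 substantially while still allowing growth. Parent, mutant and restored strains all face that same stress, and ordinary medium shows whether any advantage exists without it. Comparing the mutant's relative growth rate across the two media separates those possibilities. The edit also leaves RNase III itself intact, so processing of ribosomal RNA and its other targets should continue normally.

Yes, order the allele and go ahead as planned. I am fairly confident that this design can answer the question, and its existing controls cover the realistic alternative explanations.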